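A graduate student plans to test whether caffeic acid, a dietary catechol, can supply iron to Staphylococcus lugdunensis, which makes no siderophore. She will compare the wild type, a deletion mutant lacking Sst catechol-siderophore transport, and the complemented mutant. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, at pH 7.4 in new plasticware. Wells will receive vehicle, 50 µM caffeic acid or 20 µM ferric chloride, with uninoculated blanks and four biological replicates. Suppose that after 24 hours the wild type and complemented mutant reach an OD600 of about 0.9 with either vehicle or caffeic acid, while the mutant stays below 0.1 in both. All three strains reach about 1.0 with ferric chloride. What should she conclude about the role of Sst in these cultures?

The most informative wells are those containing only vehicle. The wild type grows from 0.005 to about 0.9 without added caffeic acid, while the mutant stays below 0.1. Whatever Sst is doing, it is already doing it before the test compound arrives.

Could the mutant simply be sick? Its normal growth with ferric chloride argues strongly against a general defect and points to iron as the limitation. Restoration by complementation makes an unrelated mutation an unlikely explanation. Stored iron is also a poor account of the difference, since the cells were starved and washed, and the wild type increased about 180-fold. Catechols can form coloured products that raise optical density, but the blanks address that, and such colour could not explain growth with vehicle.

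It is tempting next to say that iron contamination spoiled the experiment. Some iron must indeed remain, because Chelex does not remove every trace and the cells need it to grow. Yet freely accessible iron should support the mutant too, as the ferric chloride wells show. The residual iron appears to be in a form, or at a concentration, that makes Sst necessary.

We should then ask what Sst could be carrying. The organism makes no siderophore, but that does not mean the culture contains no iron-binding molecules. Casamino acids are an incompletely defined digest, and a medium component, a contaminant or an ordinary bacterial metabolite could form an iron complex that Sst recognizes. Which of these best fits the transporter and the recipe? Sst recognizes iron bound to catechols, so a catechol-like molecule is the first thing to look for. A bacterial product is a weaker candidate in a small, washed inoculum of a species that makes no siderophore, and the RPMI formula lists no catechol. That leaves the casamino acids, present at ten grams per litre, where even a minor impurity could reach micromolar levels. Chelex is designed to remove metals and could easily leave such a compound behind.

She should conclude that Sst is probably importing residual iron bound to catechol-like material from the casamino acids, although the molecule remains unidentified. Her vehicle wells therefore cannot be treated as free of ligand. With the wild type already near its maximum, any benefit from caffeic acid could be hidden, so its use remains open. I would repeat the comparison with purified amino acids in place of the digest, keeping the ferric chloride control. If the wild type then stalls in vehicle, that supports this source and leaves room to see rescue by caffeic acid.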